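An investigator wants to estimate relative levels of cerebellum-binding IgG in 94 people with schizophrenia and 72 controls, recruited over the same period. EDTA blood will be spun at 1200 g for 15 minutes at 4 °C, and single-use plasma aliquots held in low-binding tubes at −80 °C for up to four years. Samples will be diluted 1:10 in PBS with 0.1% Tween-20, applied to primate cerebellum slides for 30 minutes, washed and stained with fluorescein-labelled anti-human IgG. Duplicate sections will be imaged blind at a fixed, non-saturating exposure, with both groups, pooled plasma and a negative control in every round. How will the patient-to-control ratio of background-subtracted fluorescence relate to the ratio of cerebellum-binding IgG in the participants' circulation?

I'll start with the freezer, since four years sounds long enough for antibodies to deteriorate. To distort the ratio, storage would have to remove an appreciable share of binding activity, and do so unequally between groups. IgG is very stable in plasma at −80 °C, single-use aliquots avoid repeated thawing, and adsorption to tubes is negligible at plasma protein concentrations. Both groups were also recruited over the same period, so any small loss should largely cancel. I don't think storage changes the answer.

Next I wonder what else fluoresces. Tissue autofluorescence and secondary antibody binding to endogenous primate IgG should be shared between groups and captured by the negative control. At 1:10, though, I'm applying roughly 1 mg/mL of total IgG, so some low-affinity sticking is likely despite Tween and washing. Any that survives subtraction would pull the ratio towards one if it is similar in both groups. Creating a false difference would take a sizeable group difference in total IgG or stickiness, which I have no particular reason to assume.

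Then I consider whether the tissue could saturate even though the camera doesn't. Strongly reactive samples might fill their binding sites and be underestimated. That would matter greatly if most samples were near the plateau, but in people not selected for cerebellar autoimmunity I'd expect high titres to be a minority. Diluting the pool and a few bright samples would show the usable range.

I therefore expect the fluorescence ratio to track the circulating ratio of cerebellum-binding IgG in direction and approximately in size, with any compression likely to understate the difference. Collection and storage should preserve that comparison. I'd report it as relative IgG binding at 1:10, since staining reflects avidity as well as concentration, and use the pooled plasma to align the rounds.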